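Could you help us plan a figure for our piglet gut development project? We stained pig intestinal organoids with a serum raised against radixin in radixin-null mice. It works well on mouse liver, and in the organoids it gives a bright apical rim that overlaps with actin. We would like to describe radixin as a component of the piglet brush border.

That rim sums the fluorescence from every protein the serum binds, weighted by abundance and reactivity. Radixin-null mice can make antibodies that recognize their own ezrin, which is abundant in brush borders, so you could see this with almost no radixin. First blot your pig organoids beside liver for radixin, ezrin and moesin, with purified standards, because mouse liver cannot establish expression in pig gut. Then stain controls and verified radixin and ezrin knockdowns identically. Claim radixin only for signal that depends on it. Until then, report that the serum labels the brush border.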